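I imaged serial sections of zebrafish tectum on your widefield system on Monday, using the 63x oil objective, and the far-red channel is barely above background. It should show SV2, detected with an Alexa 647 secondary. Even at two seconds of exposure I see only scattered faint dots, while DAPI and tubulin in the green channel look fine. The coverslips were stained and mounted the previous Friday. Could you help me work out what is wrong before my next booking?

My first suspect is that the Alexa 647 faded in the mountant over the weekend. It can do badly in some media, notably Vectashield, while other channels survive. Weak SV2 labeling comes next, followed by a mismatched filter set or a lamp with little far-red output.

The quickest check is to borrow ten minutes on the microscope with a slide known to be bright in 647. If that is dim too, have the Cy5 filters and light source checked. If it is bright, look at your staining. The usual SV2 antibody is a mouse monoclonal, so confirm that the secondary matches its species and isotype.

Then stain two spare coverslips, using primary at about 2 to 5 µg/mL overnight at 4 °C. Hybridoma supernatant may need only a 1:5 to 1:20 dilution. Detect one with fresh Alexa 647 secondary and the other with Alexa 594, mount in fresh medium such as SlowFade Diamond, and image that day. Focus using tubulin and look in the neuropil, where puncta should be dense.

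If both work, the old preparation or secondary was at fault. If only 594 works, use that for your booking. If neither does, try antigen retrieval or another presynaptic marker such as synapsin, since fixation or embedding may have masked the epitope.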